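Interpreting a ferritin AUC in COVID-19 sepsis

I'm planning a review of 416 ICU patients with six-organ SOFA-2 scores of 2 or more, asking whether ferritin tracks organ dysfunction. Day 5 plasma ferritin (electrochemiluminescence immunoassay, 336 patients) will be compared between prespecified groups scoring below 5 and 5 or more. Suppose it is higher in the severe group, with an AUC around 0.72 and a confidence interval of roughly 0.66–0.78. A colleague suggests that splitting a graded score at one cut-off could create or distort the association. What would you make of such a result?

Ferritin enters plasma from activated macrophages and injured cells, and it is not a component of SOFA-2, so the association is not built into the score. The first loss comes before measurement: 80 of your 416 patients contribute no day 5 value. If these are mainly early deaths and discharges, both extremes are trimmed, which is more likely to weaken the association than create it.

Once drawn, ferritin is stable and stays in the plasma during separation. Very high values can exceed the assay's range, but routine dilution recovers them. Because the AUC uses only ranks, even capped values would matter only if many patients in both groups were tied at the ceiling.

The last step is the split, which discards differences in severity within each group. Searching for the best cut-off could inflate the AUC, but yours is prespecified, and if ferritin were unrelated to the score, any fixed split would give about 0.5. Your lower limit of 0.66 is well clear of that. Another threshold might shift the AUC somewhat, and plotting ferritin against the full score would show the shape of the relationship.

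I would take the result as a real, moderate association between ferritin and organ dysfunction among patients sampled on day 5. A randomly chosen severe patient would have higher ferritin than a milder one about 72% of the time. That leaves too much overlap to classify individuals by ferritin alone, but the cut-off has not manufactured the finding.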